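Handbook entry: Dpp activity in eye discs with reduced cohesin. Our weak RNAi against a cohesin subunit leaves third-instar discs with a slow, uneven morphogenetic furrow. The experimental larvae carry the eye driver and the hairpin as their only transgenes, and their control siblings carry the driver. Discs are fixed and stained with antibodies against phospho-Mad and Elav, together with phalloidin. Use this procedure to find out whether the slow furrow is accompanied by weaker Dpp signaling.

Compare knockdown and control directly. Extra genotypes are needed when a partial knockdown also carries a reporter such as dpp-lacZ, because an insertion that healthy discs tolerate can worsen the defect in weakened ones. These larvae carry no reporter, and antibodies applied after fixation cannot have affected their development.

1. Raise both genotypes together at one temperature and dissect at the same stage. Temperature changes the strength of the knockdown, and age changes the position of the furrow.

2. Fix and stain them in parallel, then image with identical settings below saturation. Differences in handling can otherwise pass for differences in signaling.

3. Record the fraction of discs with a furrow, the eye field area, and the Elav-positive area divided by eye field area. The ratio helps separate poor differentiation from a field that is simply small.

4. Note where the photoreceptors lie. Posterior medial clusters show that the furrow initiated, while lagging edges suggest poor reinitiation along the lateral margins.

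5. Measure background-subtracted phospho-Mad in equivalent regions around the furrow, with genotypes concealed. Use one value per larva, since two discs from one animal are not independent. A weaker band supports reduced Dpp activity, although it does not establish the cause of the delay. If the band is unchanged, examine Wingless, which opposes furrow movement.

6. Check whether disc size and mitotic counts track severity, and whether blocking apoptosis with P35 restores differentiation. Cohesin's role in division does not by itself show that growth or death explains this defect.

7. Confirm the phenotype with an independent hairpin and an RNAi-resistant rescue transgene, to guard against off-target effects.

Report the phospho-Mad comparison from these two genotypes as it stands.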